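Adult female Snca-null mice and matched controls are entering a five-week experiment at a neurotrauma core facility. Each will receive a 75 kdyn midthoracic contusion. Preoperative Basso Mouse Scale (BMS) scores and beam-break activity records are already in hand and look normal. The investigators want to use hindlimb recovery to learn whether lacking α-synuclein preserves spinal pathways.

The usual approach equates lower BMS with greater damage, which wrongly assumes that both genotypes drive their surviving circuits equally. Snca deletion alters dopamine release, and injury probably unmasks this. Knockouts can fall some two points behind with more axons and normal activity.

Suppose, roughly, that score = structural capacity − shortfall from weak drive. Capacity cannot change within minutes, whereas a direct agonist can shrink the shortfall. Subtracting a pre-drug score from a post-drug score therefore cancels capacity and leaves the reversible shortfall.

Accordingly, on days 7 and 14, score both genotypes, give the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and rescore at 15 minutes with the same blinded raters. Compare the changes, and time movement for 10 minutes with and without drug. A passing gain restricted to knockouts, without hyperactivity, suggests underdriven circuits, although it cannot prove dopamine deficiency. Evidence is limited, so check against randomized vehicle groups.

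Keep recovery curves drug-free, and assess preservation by counting axons and neurons within about 600 µm of the epicentre.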